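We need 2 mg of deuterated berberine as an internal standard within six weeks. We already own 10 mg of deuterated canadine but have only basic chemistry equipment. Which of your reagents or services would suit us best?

Your best fit is a small custom oxidation of your canadine to berberine, including purification and analysis. First check whether berberine-d6 is in stock anywhere, since buying 2 mg is usually quicker and cheaper.

Before committing material, check the label positions on your certificate. Deuterium on the methoxy or methylenedioxy groups should survive, whereas labels on the ring being aromatized can be lost. You want at least three retained deuteriums.

- For custom conversion, send 5 mg and reserve the rest. Request delivery within four weeks, at least 95% HPLC purity, and an isotopic distribution showing ideally under 0.1% unlabeled berberine.
- For doing it yourself, iodine is the simplest reagent, provided you can access LC-MS. Trial 1 mg with about three equivalents in ethanol at reflux, monitoring until canadine and partly oxidized intermediates disappear. Quench excess iodine with thiosulfate, chill, and collect the yellow berberine iodide by centrifugation. Practice on unlabeled canadine, since recovery is the difficult part.
- If the labels are unsuitable, request synthesis from another precursor immediately, as six weeks is tight.

Whichever route you choose, determine the stock concentration by UV near 345 nm against ordinary berberine, which avoids weighing and counterion errors. Then inject the internal standard alone at its working concentration to check for signal in the analyte channel.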